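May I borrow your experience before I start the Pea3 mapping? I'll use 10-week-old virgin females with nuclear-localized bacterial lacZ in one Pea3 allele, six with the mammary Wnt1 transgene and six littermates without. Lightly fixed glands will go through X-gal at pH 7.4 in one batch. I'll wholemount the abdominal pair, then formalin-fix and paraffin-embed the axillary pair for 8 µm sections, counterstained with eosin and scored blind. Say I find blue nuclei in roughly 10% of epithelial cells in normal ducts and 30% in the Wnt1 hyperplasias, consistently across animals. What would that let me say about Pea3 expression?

My first reading would be that the Pea3 locus is active in a minority of normal ductal cells, and in about three times that proportion in Wnt1 hyperplasias. Could the blue be something else? Mammary tissue has endogenous β-galactosidase, and abnormal tissue can have more. But that enzyme is lysosomal and prefers acid, so at pH 7.4 it should contribute little, and it wouldn't give you blue nuclei. Uneven X-gal penetration crosses my mind too, but denser hyperplasias would, if anything, be understained, which works against the increase. Both groups carry one reporter allele and share a staining batch, and scoring a percentage allows for the extra epithelium.

So I'd trust it. You could say that Pea3 expression, as reported by lacZ, is detectable in roughly 10% of normal ductal epithelial cells and 30% of cells in Wnt1 hyperplasias, with the wholemounts showing where along the tree they lie. Just word it as a threefold rise in the fraction of expressing cells, since that is what your counts measure.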